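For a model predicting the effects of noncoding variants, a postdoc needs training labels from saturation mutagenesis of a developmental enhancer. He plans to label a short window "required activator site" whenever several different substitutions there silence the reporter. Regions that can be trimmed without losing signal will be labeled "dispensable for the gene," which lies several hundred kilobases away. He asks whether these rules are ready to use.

Both rules claim more than the assay measures, and the model would inherit their errors.

The first matters most. Different substitutions at one site abolish mouse Shh limb enhancer reporter activity, yet appreciable activity remains when that end is cut away. The favored interpretation is that a corrupted segment puts the remainder out of action, though the cut might instead remove an activator site together with the repressor site it opposes. Check your enhancer for the same mismatch as follows.

1. For each candidate window, retest two or three substitutions that keep spacing intact, alongside the wild type.

2. In that same assay, remove the window and its surroundings. Use two nested truncations where possible, since going just 40 bp further can weaken expression. For internal deletions, record that spacing changes too.

3. Where substitution and removal both lower activity, label the window "activating input supported," noting the other sites removed.

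4. Where only substitutions silence it, invert the surrounding segment with and without a substitution. Roughly 50 to 80 bp is a reasonable starting size. Repeat with different breakpoints. If the unmutated inversion works and the mutant recovers, use the label "context dependent," which assigns no mechanism.

5. Before labeling any such window as nonactivating, especially without inversion rescue, mutate nearby sites alone and combined with the original change. Higher or restored activity points toward a repressor. Your screen can nominate neighbors, but the combinations need their own constructs.

6. Where substitutions have no effect, look for redundant sites before calling the window inert.

The second rule overlooks distance. A shortened Shh enhancer can drive an adjacent reporter about normally while its distant gene loses nine tenths or more of its limb expression. Use "dispensable in this reporter" until you have edited the native enhancer and measured the gene.

Train on measured reporter effects for now, and withhold the mechanistic labels until the deletions are done.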